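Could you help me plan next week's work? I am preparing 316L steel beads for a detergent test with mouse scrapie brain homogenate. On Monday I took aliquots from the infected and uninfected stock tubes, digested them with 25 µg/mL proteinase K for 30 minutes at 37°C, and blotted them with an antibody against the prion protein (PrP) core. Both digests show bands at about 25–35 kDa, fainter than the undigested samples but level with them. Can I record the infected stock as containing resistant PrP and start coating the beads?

Your aliquots came straight from the stock tubes, so the enzyme met PrP in suspension. Resistant PrP can survive without moving down the gel when it has been dried onto steel and digested there. Yours never touched the beads, so the conventional criterion applies. Full-length bands in both digests point to incomplete digestion, and you should hold off coating.

1. Prepare fresh proteinase K, match the total protein in the two stocks, and check that the buffer contains no protease inhibitors.
2. Incubate each stock with and without enzyme for 30 minutes at 37°C, using 25 µg/mL and several higher concentrations.
3. Add reducing sample buffer, heat at 95°C for 10 minutes, and blot with your core antibody. Continue to handle the samples as infectious.
4. Choose a concentration that completely clears the uninfected stock.
5. Accept the infected stock if that concentration leaves a core at roughly 19–30 kDa, about 6–8 kDa below the undigested bands.

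If both stocks clear, you have not demonstrated resistant PrP and should check the source material.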